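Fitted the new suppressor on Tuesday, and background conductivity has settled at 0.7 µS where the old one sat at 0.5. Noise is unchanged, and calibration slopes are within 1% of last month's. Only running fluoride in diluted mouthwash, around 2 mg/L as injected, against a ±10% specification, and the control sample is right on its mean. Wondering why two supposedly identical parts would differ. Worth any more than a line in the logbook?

No, a line in the logbook is enough. Both backgrounds are low, and unchanged noise, matching slopes and a control on its mean show that the method is working. A 0.2 µS offset is simply part of the baseline and won't affect fluoride at 2 mg/L against a ±10% specification.

Small differences like this are normal:

- Membranes vary a little in capacity and leakage from one unit to the next.
- New suppressors release traces of ionic material, so yours may drift down over the next few weeks.

Record the date, serial number, background and control result, and treat 0.7 µS as the new normal. I'd only look again if the background climbed steadily, the noise rose or the control began to trend.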